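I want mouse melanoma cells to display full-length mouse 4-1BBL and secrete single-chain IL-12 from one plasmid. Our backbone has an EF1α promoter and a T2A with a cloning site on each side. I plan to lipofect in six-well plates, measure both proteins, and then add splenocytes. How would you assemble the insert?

Start from where the products have to go. You are asking a single pass of translation to deliver one protein across a membrane and lodge another in it. In such constructs, position can decide more than which end carries the linker's leftovers, because the first product may influence how the next is handled.

Here IL-12 is exported, and 4-1BBL is type II, with its N-terminus inside and its receptor-binding C-terminus outside. T2A leaves about twenty residues on whatever precedes it, so you will be tempted to put the ligand last. Expect that to cost nearly all your ligand-positive cells, with no warning from the ELISA. Your splenocytes would meet cytokine with almost none of the intended costimulation. The evidence comes from one cell line and the cause is unknown, though the upstream signal peptide may tie the ribosome to the translocon and upset ligand insertion.

So put the membrane protein first and live with the remnant. After the Kozak sequence, place 4-1BBL with its signal anchor intact and its stop codon removed, and don't give it a signal peptide. Add T2A, then IL-12, keeping the p40 signal peptide, omitting that of p35, and finishing with a stop codon. At about 48 hours, before adding splenocytes, confirm the ligand by flow cytometry on intact cells and the cytokine by supernatant ELISA.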